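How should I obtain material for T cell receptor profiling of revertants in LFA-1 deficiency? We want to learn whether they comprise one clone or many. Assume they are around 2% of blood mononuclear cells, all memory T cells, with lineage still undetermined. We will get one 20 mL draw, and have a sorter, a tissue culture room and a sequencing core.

With scarce cells, the key choice is whether to multiply them first. Your measurement is a census, and growth before a census weights every family by its ability to divide. Some may drop out altogether.

A bulk line here would give you receptors almost entirely from deficient cells. Even a sorted culture could be overtaken by a few deficient contaminants, whose receptors you might report as dominant revertant clones.

The reason is that revertant memory cells in this disorder can fail to proliferate with CD3/CD28 or phytohemagglutinin, whereas deficient cells respond normally. This is known from only a few patients, but don't stake your single draw on expansion.

Stain uncultured cells for CD11a, CD3, CD4, CD8, γδ and memory markers. Sort the positive T cells directly into a single-cell or low-input receptor assay, choosing αβ or γδ primers according to the staining.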